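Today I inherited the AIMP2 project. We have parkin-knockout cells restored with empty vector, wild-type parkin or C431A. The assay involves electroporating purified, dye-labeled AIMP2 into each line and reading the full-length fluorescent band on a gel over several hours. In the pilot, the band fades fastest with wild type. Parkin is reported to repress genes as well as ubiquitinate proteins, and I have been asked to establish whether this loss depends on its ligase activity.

I first need to decide whether C431A is an interpretable control. If I were blotting endogenous AIMP2 at steady state, I would worry that the mutation had also removed transcriptional repression. Extra synthesis could then pass for reduced degradation, and I would want intact parkin fused to a nuclear export signal.

But every fluorescent molecule I measure came from our tube. The cells cannot make dye-labeled AIMP2, whatever happens at its promoter. My readout already follows the fate of existing protein, so I will keep the mutant comparison.

I will check that the two parkin proteins are similarly abundant, wash away external label, and take a starting sample after a fixed recovery period. I will collect the same fraction of each culture at later times and divide its band intensity by the starting value to allow for unequal delivery. Then I will compare decay rates across independent electroporations, including a proteasome inhibitor condition.

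If C431A resembles empty vector and the inhibitor slows the wild-type loss, I will report proteasomal turnover that requires parkin's catalytic activity.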